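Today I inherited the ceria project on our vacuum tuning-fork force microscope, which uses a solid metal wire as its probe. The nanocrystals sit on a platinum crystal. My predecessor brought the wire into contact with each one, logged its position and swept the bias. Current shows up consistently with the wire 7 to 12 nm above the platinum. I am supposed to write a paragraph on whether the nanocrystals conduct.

Those gaps exceed tunnelling range, but they lie within the roughly 20 nm over which probe–substrate leakage can imitate conduction. Dryness doesn't exclude it. Experience elsewhere is mixed, with far lower limits on some instruments, so I need this microscope's own figure. I'll measure gold and insulating vaterite particles on platinum with matching probes and settings, then plot zero-bias dI/dV against contact height. Ceria points count only above the height where vaterite drops to noise while gold remains high. Until then, my paragraph can claim neither conduction nor insulation.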